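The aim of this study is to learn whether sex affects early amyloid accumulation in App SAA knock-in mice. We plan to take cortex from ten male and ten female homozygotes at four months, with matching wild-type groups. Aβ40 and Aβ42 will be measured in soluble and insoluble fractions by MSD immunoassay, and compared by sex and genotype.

**Assay.** All samples will be measured with the V-PLEX 4G8 kit. An epitope map would favor 6E10, since the line's Arctic mutation alters the 4G8 site and leaves the 6E10 site intact. In brain from four-month-old homozygotes, however, the 4G8 kit has the greater sensitivity. It also detects mouse Aβ, which our controls require. How large the advantage is, and why it arises, remain open, so no conversion between kits will be applied.

**Extraction.** Cortex will be homogenized in Tris-buffered saline containing protease inhibitors and centrifuged for one hour at 100,000 g and 4°C. The supernatant will be retained as the soluble fraction. Pellets will be homogenized in 5 M guanidine, 50 mM Tris, pH 8.0, held at room temperature for three hours, and cleared for 20 minutes at 20,800 g and 4°C.

**Loading.** Soluble fractions will be run undiluted, and guanidine fractions at 1:20 in Diluent 35. Each plate will carry both sexes and genotypes.

**Recovery.** Ahead of any genotype comparison of concentrations, aliquots of pooled extract will receive equal amounts of synthetic Arctic or mouse Aβ40 and Aβ42. Recovery will be the spiked reading minus the unspiked reading, divided by the concentration added. Should the forms differ, our first remedy will be a separate calibration for each genotype with its matching peptides.

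**Interpretation.** Relative to wild type, homozygotes of this age read lower for Aβ40 and higher for Aβ42/Aβ40 in both fractions, while Aβ42 reads higher only in the insoluble fraction. We will not assign the lower Aβ40 to weaker antibody binding or to the Austrian mutation, as both explanations are unproven.

**Reporting.** Log-transformed outcomes will be modeled on sex, genotype and their interaction. Because a detection factor affecting both peptides equally drops out of their ratio, every concentration table will include Aβ42/Aβ40.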